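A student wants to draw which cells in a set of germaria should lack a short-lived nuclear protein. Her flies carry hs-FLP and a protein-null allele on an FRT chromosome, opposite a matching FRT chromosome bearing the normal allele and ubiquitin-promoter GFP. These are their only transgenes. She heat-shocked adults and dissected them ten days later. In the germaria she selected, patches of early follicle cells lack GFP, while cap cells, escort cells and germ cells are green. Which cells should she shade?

A marker predicts protein loss only as well as it is coupled to the event that removes the protein.

In Gal4-driven RNAi, that coupling is loose. Activity too weak to produce visible GFP may still supply an effective dose of hairpin, and earlier knockdown may persist. Thus a strong hairpin under c587 is expected to deplete cap cells as well as the visibly labeled escort and early follicle cells, even when flies are kept at 18°C until an adult shift to 29°C.

These flies carry neither Gal4 nor a hairpin. Their marker is physically linked to the working gene, so the ordinary reading follows from chromosome inheritance.

1. Begin with a heterozygous cell. One homolog carries the null allele, and the other carries both GFP and the normal allele. This cell is green and can make the protein.

2. Let FLP exchange the arms distal to the FRT sites after DNA replication. With the appropriate segregation, one daughter receives two null alleles, and its sister receives two normal alleles.

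3. Follow the marker through that division. The null daughter inherits no GFP gene, while its sister inherits two. Cells that did not recombine keep one.

4. Allow for protein inherited from the mother cell. Ten days of turnover and division should clear a short-lived protein from a follicle stem cell clone. Thus a GFP-negative clone is expected to lack the target, while green cells retain a functional allele.

5. Trace the GFP-negative follicle patches and shade them. Leave the green follicle, cap, escort and germ cells unshaded, and use neighboring green follicle cells of the same stage for comparison.

The student can take her boundaries directly from the GFP image. Nothing in this genotype calls for extending the shading into cap cells.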